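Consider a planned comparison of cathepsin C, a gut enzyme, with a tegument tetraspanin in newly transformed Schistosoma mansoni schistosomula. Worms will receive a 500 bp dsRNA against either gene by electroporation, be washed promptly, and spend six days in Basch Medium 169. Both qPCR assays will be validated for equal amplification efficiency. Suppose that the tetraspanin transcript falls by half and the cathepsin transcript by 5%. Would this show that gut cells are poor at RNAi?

Unequal assay performance is the first objection most readers would raise, but the efficiency validation disposes of it.

More important is that two sites are being compared after a single short delivery. A response depends on how much reagent arrives as well as on the ability to respond. If one site is supplied chiefly by gradual uptake, ending the exposure early will make it seem insensitive.

In this case the wash ends the exposure, and the gut stands to lose most. The experimenter would understate its capacity for silencing, and might give up on a whole class of accessible targets.

The supposed figures are just what delivery alone can produce. Electroporation followed by washing gives 0–15% knockdown of gut transcripts and about 50% of tegument transcripts. Continued soaking gives approximately 75% or more in both tissues, and adding a pulse makes little difference. The probable explanation is ingestion, since dsRNA collects in the gut within 90 minutes of transformation, but that route is unproven. Laboratories also differ in what they find, so the pattern needs confirming locally.

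Repeat the comparison with an unpulsed arm for each gene. Keep about 400 worms in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA throughout the six days, and match every arm with irrelevant dsRNA. If the cathepsin transcript now falls steeply, attribute the original gap to delivery.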